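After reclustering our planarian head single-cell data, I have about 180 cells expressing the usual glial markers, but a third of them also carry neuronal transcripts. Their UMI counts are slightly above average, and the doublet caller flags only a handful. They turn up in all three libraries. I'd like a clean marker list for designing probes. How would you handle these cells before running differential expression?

I'd leave the roughly 60 mixed cells out of the main comparison and build the probe list from the other 120. My best bet is glia carrying attached neuronal fragments, since planarian glia sit in the neuropil. That would recur across libraries and largely escape a doublet caller.

1. Check which neuronal genes appear. Abundant synaptic or neuropeptide transcripts fit fragments. Complete subtype programs, including transcription factors, suggest doublets, and small neurons may add few UMIs. Drop the flagged doublets regardless.
2. Compare those genes with the empty droplets. If the profiles match, correct each library for ambient RNA with SoupX or CellBender, then reclassify the cells.
3. Sum counts by library and cell type, then use edgeR or DESeq2 with library as a blocking factor. Compare glia separately against neurons and other cathepsin-positive cells, their closest relatives.
4. Start with genes enriched at least fourfold and detected in over 40% of glia but under 5% of other cells. Rerun with the mixed cells included and favor genes on both lists.

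Test five to ten candidates by double FISH with if-1 or calamari, after checking a whole-animal atlas for expression elsewhere. If the mixed cells express genes absent from both neurons and other glia, add a probe for one, since that could mark a real subtype.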